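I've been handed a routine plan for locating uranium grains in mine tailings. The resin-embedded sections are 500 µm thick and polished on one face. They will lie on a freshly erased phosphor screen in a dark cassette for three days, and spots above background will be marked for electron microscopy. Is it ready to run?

We'd be picking objects by their shape on a map, which goes wrong if something else in the preparation can make that shape. Lumps on purified septin proteins, for instance, look like domains but are probably lipid. With sections this thick I think of air pockets, which in a gas detector can give weak false grains above about 100 µm. They defeat both spectra and moving the sample, and have to be caught by counts that rise for hours and plateau, where particles stay steady and dust signals fade.

But those spots arise, probably by discharge, in gas under high voltage. Our screen stores radiation energy passively in a cassette, with no applied field, so a pocket has nothing to drive it. There's no reason to thin the sections or seek time-resolved counts. I'll run the exposure as written.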